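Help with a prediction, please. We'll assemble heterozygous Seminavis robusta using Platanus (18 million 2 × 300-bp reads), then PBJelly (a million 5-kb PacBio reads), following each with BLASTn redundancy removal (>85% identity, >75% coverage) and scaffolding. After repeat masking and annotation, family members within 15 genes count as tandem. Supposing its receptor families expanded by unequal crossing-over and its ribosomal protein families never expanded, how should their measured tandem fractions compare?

Let's start on the chromosome, where unequal crossing-over leaves receptor copies side by side, while unexpanded ribosomal protein genes have few relatives to sit beside. Both enter our reads at ample depth, each with two alleles.

At assembly, could we turn alleles into neighbours? Platanus is designed to merge heterozygous branches, and leftover alleles usually emerge as separate contigs, which our BLASTn passes should mostly remove before scaffolding. A false tandem has to escape removal and be joined near its partner. That would have to happen wholesale to erase the contrast, whereas we expect a small background in both groups.

Could we lose real copies instead? Nearly identical repeats can collapse, and short contigs carrying paralogs can be purged. However, diverged copies assemble separately, arrays within longer unique contigs survive the coverage criterion, and PacBio reads help close gaps. Further along, masking may hide some receptors and scaffold breaks may separate others. These losses trim our count, but an array needs only two surviving members within 15 genes to register.

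We should therefore measure a clearly higher tandem fraction for the receptor families, probably somewhat underestimated, with the ribosomal protein families near zero.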